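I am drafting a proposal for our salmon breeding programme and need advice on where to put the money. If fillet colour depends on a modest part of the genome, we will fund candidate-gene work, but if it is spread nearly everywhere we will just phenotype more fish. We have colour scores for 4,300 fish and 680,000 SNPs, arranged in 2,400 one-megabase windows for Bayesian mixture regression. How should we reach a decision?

Your choice rests on P, the fraction of windows carrying effects. With so many SNPs per fish, estimating it directly under a shared variance could say "nearly everywhere" even if the truth were a tenth. Per-window variances would largely hand back your initial guess. I would work this way.

1. Reduce the panel to roughly 50,000 regularly spaced markers, keeping your windows. The true P is unchanged by this.
2. Fit one shared variance with prior mean Va/(H × P₀ × 2,400 × k). Here Va is additive genetic variance, H is average heterozygosity, P₀ is the initial P and k is 10. Markers in an active window of m SNPs enter with probability min(1, k/m).
3. Launch chains at 0.04 and 0.4, sampling P from Beta(1 + active windows, 1 + inactive windows).
4. Lock P at its posterior mean and locate candidates using every SNP, with k = 2 and the prior recomputed.

Commit the money only if your decision holds at both credible limits and the pilot recovers known proportions simulated on your genotypes. Recovery remains untested for real traits and major genes.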